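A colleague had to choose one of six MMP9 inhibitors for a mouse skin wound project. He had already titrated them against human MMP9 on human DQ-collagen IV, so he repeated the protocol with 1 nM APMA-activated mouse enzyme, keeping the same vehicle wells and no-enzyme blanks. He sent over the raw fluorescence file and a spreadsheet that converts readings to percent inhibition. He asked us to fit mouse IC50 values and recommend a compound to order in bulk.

The order should wait until we have compared his vehicle wells with his blanks. They will probably overlap. Human MMP9 gives a dependable signal on human collagen IV, but 1 nM mouse MMP9 reportedly gives no detectable digestion even when active.

His spreadsheet calculates 100 × [1 − (inhibited − blank) / (uninhibited − blank)]. Without cleavage, that denominator is only noise, and so is any IC50 or ranking built on it.

He should repeat the titrations on 25 µg/ml DQ-gelatin for 30 minutes, starting with 1 nM mouse enzyme. Running human enzyme alongside, starting at 0.25 nM, will let him compare potency on a shared substrate. Before fitting, he needs to show that uninhibited rates clearly exceed the blank and scale with enzyme concentration.

The collagen finding has little published support, so he should verify it. If his collagen lot works with human enzyme and his mouse enzyme digests gelatin, a flat trace reflects that particular pairing. If gelatin also fails, he should examine activation and enzyme quality. We can recommend a compound once he has usable mouse curves.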